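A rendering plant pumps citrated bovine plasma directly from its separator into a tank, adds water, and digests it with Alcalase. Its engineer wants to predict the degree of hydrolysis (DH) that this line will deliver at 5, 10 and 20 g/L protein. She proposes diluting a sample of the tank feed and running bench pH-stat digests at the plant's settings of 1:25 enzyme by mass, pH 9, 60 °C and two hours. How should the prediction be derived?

Cleavage releases protons, so base consumption counts broken bonds. Hence DH = 100 × B/(αmh), where B is moles of base, α is the amino groups' fractional dissociation, m is protein mass and h is moles of peptide bonds per unit mass.

B also depends on pretreatment. Undialysed plasma gives about a third less even at 5 g/L, which misleads anyone seeking maximum cleavage. This line, however, digests untreated plasma, so her sample already matches the process, and dialysing it would overpredict DH. She should dilute the feed and apply the formula directly.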